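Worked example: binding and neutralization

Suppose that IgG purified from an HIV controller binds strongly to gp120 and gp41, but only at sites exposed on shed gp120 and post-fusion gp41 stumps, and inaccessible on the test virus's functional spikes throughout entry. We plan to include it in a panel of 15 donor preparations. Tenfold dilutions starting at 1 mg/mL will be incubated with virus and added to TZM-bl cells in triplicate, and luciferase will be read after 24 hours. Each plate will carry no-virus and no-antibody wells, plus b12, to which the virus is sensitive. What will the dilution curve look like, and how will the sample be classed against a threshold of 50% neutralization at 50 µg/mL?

Let's imagine we call this sample non-neutralizing and are wrong, even though b12 worked and the other controls looked fine. Where could the error hide? Because b12 targets gp120, it doesn't show that we can detect every kind of gp41 neutralization. Some antibodies against the membrane-proximal region look much stronger on cells bearing Fc receptors, and the abundant CCR5 on TZM-bl cells can shorten the exposure of fusion intermediates.

Both effects require the antibody to reach a working spike at some point during entry, and we have stipulated that ours never does. Binding shed gp120 or spent stumps leaves the entry machinery free, so the cells have no real neutralization to miss. Could coating the stumps clump virions or obstruct neighbouring spikes? It would have to halve infection at 50 µg/mL, which is unlikely with such sparse envelope protein and with only a fraction of our IgG being specific.

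We therefore expect a flat curve near 0% neutralization, with background-subtracted luciferase close to the no-antibody wells throughout, and perhaps a slight nonspecific deviation at 1 mg/mL. The 100 and 10 µg/mL points bracket our threshold, and both should fall well short of 50%. We report an IC50 above the highest concentration tested and correctly class the sample as non-neutralizing against this virus.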